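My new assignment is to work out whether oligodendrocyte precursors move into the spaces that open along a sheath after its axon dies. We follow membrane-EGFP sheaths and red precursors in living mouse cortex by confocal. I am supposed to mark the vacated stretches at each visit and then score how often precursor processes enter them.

A sheath that has lost its axon can remain continuous through membrane too dim for confocal to detect. My vacated stretches may therefore still contain sheath, and subtracting them probably overstates loss. Before scoring precursors, I will acquire two-photon stacks at 920 nm, tuned to reveal faint bridges on axonless sheaths. Bridges count toward remaining length. Only shortened ends and signal-free gaps above roughly 1.5 µm count as vacated. The evidence is just qualitative, so I will also compare both modes on damaged and healthy sheaths in one session.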